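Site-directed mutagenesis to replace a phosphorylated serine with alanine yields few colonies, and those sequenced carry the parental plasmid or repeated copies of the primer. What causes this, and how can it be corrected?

Both results point to inefficient amplification, most likely from fully complementary QuikChange-style primers. These anneal to each other and can generate tandem insertions, while the low yield lets surviving template dominate the colonies.

Run 5 µL of the reaction on a gel, and transform a DpnI-treated control made without polymerase. A missing band indicates poor amplification, whereas control colonies indicate incomplete digestion.

1. Redesign the primers to sit back to back without overlap, with the alanine codon in one. This allows exponential amplification and largely prevents repeats.
2. Use Q5 or a similar polymerase with 1 to 10 ng template, 0.5 µM of each primer, 25 cycles and 30 seconds per kb. Try an annealing gradient, adding 3% DMSO for GC-rich templates.
3. Digest with DpnI for one to two hours at 37 °C. The template must come from a dam-positive strain such as DH5 alpha, because DpnI requires methylation.
4. Clean up the linear product, phosphorylate it with T4 polynucleotide kinase, ligate, and transform highly competent cells.

To keep your existing primers, run each in a separate reaction with about 500 ng template, then combine, denature, cool slowly and digest with DpnI.

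Sequence three or four clones across the whole insert, checking the junction for small deletions. If the plasmid still won't amplify, clone in a synthetic fragment carrying the mutation.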